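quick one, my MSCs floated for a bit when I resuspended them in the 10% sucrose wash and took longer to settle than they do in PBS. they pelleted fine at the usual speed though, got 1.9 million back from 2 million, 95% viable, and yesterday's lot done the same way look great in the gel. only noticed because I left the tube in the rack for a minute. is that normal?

Yes, that's normal. A 10% sucrose solution is denser and a little more viscous than PBS, so cells settle more slowly and can hang near the top for a while. With 95% recovery, 95% viability and a good lot yesterday, there's nothing to change.

Keep the same spin, and resuspend gently just before mixing with the gel so the cells are even. Carry on promptly after the wash, since sucrose is roughly isotonic but has no salts or buffer.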